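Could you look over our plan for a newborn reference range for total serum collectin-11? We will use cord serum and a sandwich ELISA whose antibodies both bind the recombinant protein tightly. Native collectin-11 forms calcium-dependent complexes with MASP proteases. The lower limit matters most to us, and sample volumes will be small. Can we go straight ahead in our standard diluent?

Low sandwich readings can reflect poor detection of abundant protein. One nanobody pair misses serum C1r despite each binding purified C1r/C1s tightly in calcium, yet works at 1:100 with 5 mM EDTA. Collectin-11 isn't bound to follow that pattern, so test spare pooled serum first.

Plate the pool, collectin-11-depleted serum and non-saturating recombinant protein in duplicate, with and without 5 mM EDTA. Choose EDTA only if the pool rises, depleted serum stays near blank and recombinant protein remains detectable. Validate recovery and dilution agreement, then build your range in the chosen diluent.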